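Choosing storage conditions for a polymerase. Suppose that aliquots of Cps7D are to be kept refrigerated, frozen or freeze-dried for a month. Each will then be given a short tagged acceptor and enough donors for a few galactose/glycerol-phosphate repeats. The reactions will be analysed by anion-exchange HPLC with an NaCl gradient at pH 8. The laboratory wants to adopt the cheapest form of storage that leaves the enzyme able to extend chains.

Storage conditions should be compared by gel, because active and dead aliquots can give nearly identical chromatograms. Galactose advances the elution of a short acceptor and glycerol-phosphate delays it, so complete repeats barely move the peak. Anion exchange is better kept for single transfers and longer polymers.

Run each reaction on 25% PAGE beside unreacted acceptor and a matching no-acceptor reaction, and stain with Alcian blue/silver. The no-acceptor lane identifies polymer made from scratch, which also stains. Adopt the cheapest storage condition that still yields clear acceptor-dependent products.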